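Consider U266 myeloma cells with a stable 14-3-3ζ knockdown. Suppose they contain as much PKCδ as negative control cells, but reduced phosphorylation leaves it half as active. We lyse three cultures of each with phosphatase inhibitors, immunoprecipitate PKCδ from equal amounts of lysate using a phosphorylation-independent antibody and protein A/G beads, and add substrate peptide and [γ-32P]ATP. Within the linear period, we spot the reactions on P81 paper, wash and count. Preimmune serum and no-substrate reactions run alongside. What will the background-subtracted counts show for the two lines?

P81 paper retains the basic substrate peptide while unused ATP washes away, so within the linear period our counts reflect the amount of PKCδ on the beads multiplied by its activity per molecule. The preimmune and no-substrate reactions tell us how much to discount for nonspecifically captured kinases and for labelling of anything other than the peptide.

We might wonder whether the beads recover different amounts of enzyme from the two lines. To erase or mimic a twofold effect, recovery would have to differ about twofold, consistently favouring one line. Here we start with equal lysate containing equal PKCδ, and the antibody binds regardless of phosphorylation, so we have no reason to expect that. Small losses of beads during washing will simply add scatter among the three cultures. Meanwhile, the phosphatase inhibitors preserve the phosphorylation difference through lysis, so the captured enzyme keeps its difference in activity.

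The knockdown samples will therefore give about half the background-subtracted counts of the negative controls.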